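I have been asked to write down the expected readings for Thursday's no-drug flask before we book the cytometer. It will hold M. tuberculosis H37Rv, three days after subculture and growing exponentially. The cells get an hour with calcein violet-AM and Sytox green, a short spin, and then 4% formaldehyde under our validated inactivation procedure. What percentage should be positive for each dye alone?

The violet signal arises when esterases cleave calcein violet-AM and intact cells retain the product. Strong green signal arises when Sytox reaches DNA through a damaged membrane. Nearly every cell in a young flask is active and intact, so the question is whether handling changes the picture.

I am tempted to discount for the lipid-rich wall and the fixative and guess two-thirds live. That would be roughly 25–30 points too low, because the dye enters well and formaldehyde preserves the staining without an extra wash. I will write down 90–95% calcein-only and 0–5% Sytox-only.

That prediction needs suitable gates. My unstained tube can supply the calcein threshold, but it lacks the faint Sytox background of stained live cells. I will therefore draw the Sytox boundary around the whole live cluster in the dual-stained, untreated tube, and locate the dead gate with heat-killed cells.

If I do get two-thirds, I will inspect that boundary and the inoculation date, since older cultures drift into the double-positive region. The range comes from a single laboratory, so I will confirm it in our medium.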